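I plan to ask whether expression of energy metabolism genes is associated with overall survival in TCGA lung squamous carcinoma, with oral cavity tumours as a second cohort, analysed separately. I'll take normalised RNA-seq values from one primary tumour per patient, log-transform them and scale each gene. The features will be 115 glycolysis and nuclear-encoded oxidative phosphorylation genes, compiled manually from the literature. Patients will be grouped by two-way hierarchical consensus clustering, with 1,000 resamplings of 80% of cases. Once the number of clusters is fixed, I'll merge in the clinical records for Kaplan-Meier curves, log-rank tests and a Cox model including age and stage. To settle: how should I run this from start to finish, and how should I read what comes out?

Let's start with what runs out first, which is deaths. We have roughly 500 lung patients with 200 deaths, and 300 oral patients with 140. Two balanced clusters give us about 80% power for hazard ratios near 1.5 and 1.6, respectively. Five clusters leave only about 30 to 40 deaths each. The 1,000 resamplings are ample, since each pair of patients appears together about 640 times, but they add no survival information.

Could our hand-picked list dictate the result? Glycolysis and nuclear-encoded respiration have roughly 120 to 150 core genes, so a sensible 115 covers most of them. They are also strongly co-regulated, and after scaling each supplies under 1% of total variance. Swapping ten should mostly move borderline patients. Respiratory genes probably outnumber glycolytic ones about three to one, so we should also score the pathways separately.

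We also measure whatever tissue accompanies the tumour. In oral specimens, 10% muscle RNA with fivefold higher expression of a gene would raise its reading about 1.4-fold. That could shape a cluster. It would limit attribution to cancer cells, although our question about association in bulk tissue remains answerable.

So we can proceed as planned. We drop barely expressed genes, take log2 of each value plus one, and scale within each cohort. We try two to six clusters, choosing by consensus stability and cluster size, then check agreement with a standard pathway list and inspect purity, batch and muscle markers such as ACTA1 and CKM. With labels frozen, we merge the clinical records, run Kaplan-Meier, global log-rank and Cox analyses, and check proportional hazards, adding muscle score and subsite in an oral sensitivity analysis. An adjusted difference means that the expression pattern is associated with survival beyond age and stage, without establishing flux or causation. Oral results corroborate it if similar profiles show the same direction, while a null result leaves modest effects open.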